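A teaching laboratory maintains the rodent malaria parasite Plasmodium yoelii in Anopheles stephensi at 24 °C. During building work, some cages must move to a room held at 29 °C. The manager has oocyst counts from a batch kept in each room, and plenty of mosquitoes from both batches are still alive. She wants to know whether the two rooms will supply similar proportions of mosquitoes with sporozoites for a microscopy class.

1. Would matching oocyst prevalences settle the matter?

They would not, because heat can stop infections after establishment. In laboratory Plasmodium falciparum, most mosquitoes with oocysts never become gland-positive at 30 °C.

2. What should she estimate?

She needs each room's conversion probability. She should sample glands daily until prevalence stabilises, then divide that level by oocyst prevalence. Waiting separates slow development from permanent failure.

3. Can she borrow the falciparum value?

She cannot, because heat tolerance differs among species. Only her own dissections can show whether conversion falls at 29 °C.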